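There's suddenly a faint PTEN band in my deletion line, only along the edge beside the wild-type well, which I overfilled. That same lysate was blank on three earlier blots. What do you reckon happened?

Almost certainly a little wild-type lysate spilled over from the overfilled well. A band confined to the neighbouring edge is typical of spillover, whereas PTEN in the lysate itself would run across the whole lane. Three earlier blank blots also say that your deletion line is fine.

For a clean figure, rerun the same lysate with an empty lane or the ladder between it and the wild type. Put 1× sample buffer in any empty wells to keep the lanes straight. Load the deletion sample first, dispense slowly with a fresh gel-loading tip each time, fill the wells no more than about three quarters, and start the run promptly. If volume is the problem, use a more concentrated sample buffer or load less, since 15 to 20 µg is usually plenty for PTEN.

Expose the repeat for at least as long as this blot, so that a blank lane is convincing. In the unlikely event that a band persists across the full lane, suspect carryover into that tube and use a fresh aliquot or new lysate. There's no reason to regenotype the cells on this evidence.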